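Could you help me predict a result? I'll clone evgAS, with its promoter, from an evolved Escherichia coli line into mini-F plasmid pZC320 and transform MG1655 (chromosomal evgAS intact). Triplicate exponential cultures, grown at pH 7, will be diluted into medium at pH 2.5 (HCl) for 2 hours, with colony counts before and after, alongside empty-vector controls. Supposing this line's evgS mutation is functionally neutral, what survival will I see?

I'll start from the baseline. MG1655 growing exponentially at pH 7 is very sensitive to pH 2.5, because its glutamate-dependent acid resistance system is largely off. EvgS normally responds to mild acidity, and an abrupt drop to pH 2.5 gives the cells little chance to make protective proteins. A neutral allele should behave like wild type in both respects.

What gives me pause is that the plasmid adds evgAS copies, and strong EvgA overproduction can induce acid resistance without an activating mutation. Could dosage alone do that here? Since pZC320 is a mini-F vector held at about one or two copies per chromosome, and the genes keep their own promoter, I'd expect roughly two to three times the normal dose. That is far short of a high-copy plasmid or a strong inducible promoter. The sensor also rises alongside its regulator and remains unstimulated at pH 7. A small shift in basal expression is possible, but mimicking a constitutive allele would require survival to rise by orders of magnitude, which seems unlikely.

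I also think about carryover from the overnight culture, since stationary-phase cells are far more resistant and a few could dominate the survivor count. Several generations of exponential growth should make that small, and it would affect the empty-vector cultures equally, so it shouldn't create a difference between strains.

I therefore expect heavy killing, with the evgAS transformants surviving about as poorly as the empty-vector controls. As a rough estimate, that means around 0.1% survival or less after two hours, possibly below detection, with the exact figure depending on the challenge medium and harvest density. I'd plate neutralised samples at low dilutions to catch the few survivors. Differences of a few fold could occur, but I wouldn't expect substantial acid resistance from a neutral evgS allele on this plasmid.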